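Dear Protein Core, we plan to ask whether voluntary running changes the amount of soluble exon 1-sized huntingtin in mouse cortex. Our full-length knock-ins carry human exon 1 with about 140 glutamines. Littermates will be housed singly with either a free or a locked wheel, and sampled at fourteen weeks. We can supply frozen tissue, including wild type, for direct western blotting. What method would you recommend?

Dear colleagues, one might ask whether cage enrichment will confound the effect of exercise, but your locked wheels provide for that.

Our attention goes to the fact that you want one minor, short form from a family of related proteins. Methods are usually judged on the prominent members, and can display those well while overlooking another that carries the same binding sequence. In your mice, the anti-polyglutamine antibody 1C2 could produce a convincing fragment ladder without reliably reporting the smallest species. You might then quantify a larger neighbour and miss a real response to running.

We recommend mEM48, which detects soluble exon 1-sized huntingtin and aggregates at endogenous levels, where 1C2 can fail. We would sonicate in RIPA with protease inhibitors, load whole lysate on 4-20% Tris-glycine, and transfer to nitrocellulose, because PVDF can lose this fragment while keeping longer ones. We would also transfer the stacking region, so that a shift into aggregates is less likely to be mistaken for clearance.

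The band should lie near 50 kDa, almost twice its calculated mass, although on Tris-acetate it can appear near 100 kDa. Please obtain exon 1 transgenic tissue with a similar repeat so that we can locate it on the same gel.

Because this advice has not held in every laboratory, send spare knock-in and wild-type cortex first. We will titrate mEM48 from 1:50 and look for a band that matches the transgenic control and is absent from wild type before using your experimental samples.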